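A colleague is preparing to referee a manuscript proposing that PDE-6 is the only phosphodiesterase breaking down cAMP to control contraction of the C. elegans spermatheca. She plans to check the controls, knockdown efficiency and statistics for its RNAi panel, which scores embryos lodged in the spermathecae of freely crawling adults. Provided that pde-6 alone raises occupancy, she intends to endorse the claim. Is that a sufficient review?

Those checks can support a role for PDE-6, but "only" depends on excluding the other enzymes, and normal counts cannot do that. Occupancy also looks normal after gpb-2 knockdown, perhaps because body movement helps push embryos out, yet about half of transits fail in immobilized animals. The authors should film ovulations in immobilized worms for each remaining phosphodiesterase and compare the proportion of failures with identically mounted controls. She should request either those movies or a narrower claim that implicates PDE-6 and leaves the other enzymes open.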